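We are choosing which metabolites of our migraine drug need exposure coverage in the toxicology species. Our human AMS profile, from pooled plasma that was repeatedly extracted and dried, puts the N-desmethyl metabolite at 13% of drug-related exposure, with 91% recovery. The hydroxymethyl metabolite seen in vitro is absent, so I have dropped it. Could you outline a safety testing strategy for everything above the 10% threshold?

Check that list first. Your workup could have converted the hydroxymethyl metabolite into the N-desmethyl one without losing label, erasing one and inflating the other. Give untouched plasma from the profiled times one cold precipitation, omit drying, and promptly compare it with the processed extract by high-resolution LC-MS. If the hydroxymethyl compound appears only in fresh plasma, it circulates, and your 13% may cover both. The size of any loss is unpredictable, so measure both with calibrated, stability-controlled assays, then apply the threshold and compare animal exposures.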